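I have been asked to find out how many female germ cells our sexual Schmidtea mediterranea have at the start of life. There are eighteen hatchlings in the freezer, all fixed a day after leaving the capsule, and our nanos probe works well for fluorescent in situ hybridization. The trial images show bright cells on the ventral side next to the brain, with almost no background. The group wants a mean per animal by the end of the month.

Bright signal will not tell me which of these are germ cells. At this age, roughly 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic, although their identity is unconfirmed. Including them would inflate my mean about 2.5-fold. I will add piwi-1 in a second channel and count only DAPI-stained nuclei surrounded by both signals in single confocal sections. Before rejecting a cell, I will check that neoblasts at its depth show piwi-1 clearly. Switching to klf4l would not help, since it misses nearly half the female germ cells.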